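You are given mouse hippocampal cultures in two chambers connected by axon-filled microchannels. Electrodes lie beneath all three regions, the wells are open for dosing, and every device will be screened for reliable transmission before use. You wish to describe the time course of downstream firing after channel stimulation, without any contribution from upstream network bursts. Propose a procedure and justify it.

Model answer: Whether enough axons have crossed is the natural first question, but screening for transmission already answers it.

The demanding part is that one region must be inactive while an adjoining region, bathed in continuous fluid, remains responsive. Selectivity based on location alone is fragile, because dissolved agents spread. It is safer to interrupt a process that the unwanted activity requires and the wanted activity nearby does not.

Upstream bursts require both action potentials and excitatory transmission, whereas the channel axons require only action potentials. Tetrodotoxin attacks the shared requirement. Counterflow might be expected to confine it, but in this preparation 1 µM upstream still abolishes the great majority of evoked downstream responses, probably through seepage into the channels. The time course would then describe the remnant of a disabled pathway.

The procedure should therefore use upstream synaptic blockade. Record a baseline with 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart. Add 50 µM CPP and 50 µM CNQX upstream, keeping the downstream fluid about 2 mm higher to protect its synapses. Include a sham exchange, discard 20 minutes after handling, and repeat the train. Examine spikes 10–300 ms after each pulse in both chambers. Isolated intrinsic or backward-travelling spikes may remain upstream, but accept the recording only if evoked bursts there have ceased and the downstream response persists.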